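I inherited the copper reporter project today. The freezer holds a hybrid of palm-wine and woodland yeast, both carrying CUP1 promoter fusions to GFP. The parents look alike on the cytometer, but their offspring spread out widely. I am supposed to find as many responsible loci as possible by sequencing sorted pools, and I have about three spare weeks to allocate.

My instinct is to keep sorting, but neighboring alleles that push in opposite directions can cancel while they travel together. More sorts would mostly strengthen peaks I could already see. Crossovers should expose additional loci and narrow them.

I'll sporulate, then randomly mate and resporulate twice, keeping the population large and unselected. Only afterward will I sort the 5% tails. If time runs out, repeat sorts go first.

Results elsewhere are mixed, so I'll also map some first-meiosis progeny and check whether the extra peaks from intercrossing replicate independently.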